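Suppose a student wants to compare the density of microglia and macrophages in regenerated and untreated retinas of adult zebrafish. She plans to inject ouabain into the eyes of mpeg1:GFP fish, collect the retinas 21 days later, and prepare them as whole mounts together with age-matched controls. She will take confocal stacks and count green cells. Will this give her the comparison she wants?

**Question 1. When does an mpeg1 reporter risk undercounting retinal cells?**

The problem is known in fixed sections from mpeg1:mCherry fish one to three days after ouabain. Macrophage-like cells can lack the reporter then, although control leukocytes are all labelled. The cause is unresolved. At that stage one counts L-plastin⁺ cells regardless of reporter signal and describes them as leukocytes.

**Question 2. Which feature of her design settles whether this affects her?**

She is collecting at day 21, from regenerated tissue. The mpeg1:GFP line is adequate for counting in regenerated whole mounts 14–21 days after ouabain, and the reporter is also adequate in her uninjured controls. Having once been lesioned does not disqualify a retina.

**Question 3. How should she proceed?**

She should image matching regions and depths in both groups, mark each GFP⁺ cell body once as she moves through the stack, and divide by the retinal area imaged. After averaging fields to get one density per fish, she should compare the groups using her GFP counts as planned.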